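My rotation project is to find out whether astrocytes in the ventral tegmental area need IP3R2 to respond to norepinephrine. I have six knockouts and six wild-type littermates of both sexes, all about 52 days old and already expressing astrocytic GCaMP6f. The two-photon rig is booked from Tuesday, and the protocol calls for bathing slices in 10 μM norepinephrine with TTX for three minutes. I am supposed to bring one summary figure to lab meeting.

Tuesday should go to a wild type. This concentration can light up nearly all somata, but reports conflict without explanation, and some preparations seem unresponsive even at 40 μM. If mine do, I will try hippocampal astrocytes as a positive control. Flat knockouts mean nothing until my wild types respond.

I also should not expect silence. Roughly nine in ten knockout somata might still respond, trading large oscillations for a prolonged rise about a third as tall. That expectation rests on little evidence, so my own recordings must test it. If it holds, a bar chart of responders would miss most of the effect.

I will pick expressing, SR101-positive cells at 820 nm, record at 920 nm, and calculate (F − F0)/F0 from a fixed pre-drug baseline to preserve slow rises. My window will be the minute after the field average exceeds baseline by two standard deviations. The figure will show example traces, maximum amplitude and area under the curve, grouped by mouse. Peak frequency stays out because knockout peaks blur together.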